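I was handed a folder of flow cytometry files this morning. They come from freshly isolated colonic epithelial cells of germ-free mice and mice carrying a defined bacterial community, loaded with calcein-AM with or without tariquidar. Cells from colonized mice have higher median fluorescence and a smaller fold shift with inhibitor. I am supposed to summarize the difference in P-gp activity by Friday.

Dissociation spares me a colonoid's closed lumen, but my signal still depends on esterases, which colonization can induce together with P-gp. With hydrolysis h, pumping p and passive escape d, the modeled shift is 1 + p/(h + d). Faster hydrolysis could explain both observations even if pumping rose. I will report the direction as unresolved and check lysate hydrolysis rates. Then I will request rhodamine 123 transport, which needs no cleavage, in both directions across each mouse's monolayers, and compare the tariquidar-sensitive efflux.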